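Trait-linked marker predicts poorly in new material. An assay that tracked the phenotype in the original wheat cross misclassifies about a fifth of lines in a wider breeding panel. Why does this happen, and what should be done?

Most likely the marker is only linked to the causal variant, and the wider panel carries the same marker allele on other haplotypes. Retype and rescore the mismatches alongside the original parents, then consider these causes:

1. If calls are clean but flanking haplotypes differ from the donor's, the association has broken down. Use resequencing data to design closer markers, or combine two or three.
2. If the haplotype matches but the phenotype doesn't, suspect other genes or environment. Type known major loci and run an association scan.
3. If clusters are shifted or calls fail, suspect homoeologue amplification or primer site variants, and redesign with PolyMarker.

Validate any replacement on independent lines. Meanwhile, use the existing assay only in crosses whose parents have matching marker and phenotype.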